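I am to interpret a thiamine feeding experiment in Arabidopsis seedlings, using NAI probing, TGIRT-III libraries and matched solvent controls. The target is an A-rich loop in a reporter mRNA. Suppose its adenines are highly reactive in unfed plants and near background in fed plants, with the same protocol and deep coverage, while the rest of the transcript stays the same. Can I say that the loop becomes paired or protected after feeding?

My first thought is that this is the combination of plant, reagent and enzyme in which adenine gives the smallest rise in mutation rate. That rests on limited evidence and has no known cause. It would matter if I were calling a loop paired simply because its adenines were quiet, without knowing whether they could give a signal at all.

Here I would know. The unfed plants show these very adenines responding strongly under the same protocol. A general weakness in modifying or reading adenine would apply to both samples, so it could not switch off one loop in just one of them. Base composition is identical because I am comparing each position with itself, and the steady signal elsewhere argues against poorer probing in the fed plants.

I can therefore do the ordinary analysis. I will subtract the solvent background, normalize as usual and compare matched positions, with the adenines left in. Reactivity alone won't distinguish new base pairs from something bound to the loop, so I will report that it becomes paired or protected after feeding.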